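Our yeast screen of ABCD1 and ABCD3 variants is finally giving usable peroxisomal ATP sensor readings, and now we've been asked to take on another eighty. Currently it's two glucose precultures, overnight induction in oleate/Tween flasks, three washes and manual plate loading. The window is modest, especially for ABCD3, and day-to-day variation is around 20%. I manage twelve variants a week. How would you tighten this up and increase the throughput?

I'd move to 96-deep-well plates and replace oleate/Tween with ethanol medium. Oleate is probably narrowing your ABCD3 window, because it becomes oleoyl-CoA, an ABCD3 substrate that appears to compete with ATP. ABCD1 prefers longer chains and is less affected. Yeast still have peroxisomes on ethanol, and losing the emulsion removes a source of scatter and most of the washing. The catch is that oleate-responsive promoters will give less expression, although CTA1 stays active enough.

Spend one week confirming the benefit by comparing both media on three separate days, using empty vector, both wild-type transporters and a known inactive variant. Choose on separation relative to scatter for each transporter, aiming for a Z' near 0.5. If ethanol gives too little signal for ABCD1, add a three to four hour oleate pulse, or fall back on overnight oleate in 24-deep-well blocks. For ABCD3, try more cells per well or a stronger promoter, and keep out both oleate and Tween 80, which is an oleate ester.

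Start from an arrayed glycerol stock and grow one 24-hour preculture in selective medium with 0.3% glucose. Dilute to an OD600 of about 0.2 in 600 microlitres of selective medium with 2% ethanol, and grow for 16 to 18 hours at 30°C under a breathable seal, at around 800 rpm on a short-throw shaker. Wash once in the block, resuspend in assay buffer to a common density and load with a multichannel pipette. Fix the gain, temperature and time from resuspension to reading, because ATP shifts within minutes.

Put the pilot controls and sensor-free cells on every plate. Subtract background from each channel before taking the ratio, then scale each variant between that plate's empty vector and matching wild type, which should remove much of the daily variation. Freeze spare pellets so you can check apparent nulls for poor expression.

With three transformants each, 24 variants fit on a plate with 24 wells left for controls. All eighty then take four plates, so two independent runs with shuffled positions should take two to three weeks once the strains are made.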